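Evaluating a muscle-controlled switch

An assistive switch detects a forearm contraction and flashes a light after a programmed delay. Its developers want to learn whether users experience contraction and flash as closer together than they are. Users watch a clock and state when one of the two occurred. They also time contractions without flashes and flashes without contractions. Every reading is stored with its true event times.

Fit each user's individual readings with a model that allows reports of the wrong event, and compare it with perceptual alternatives. Such errors, at rate p and delay d, move both means inward by roughly p × d, so baseline subtraction alone cannot establish binding.

1. Express readings relative to the contraction. Retain those near the other event, since trimming may erase intermittent binding while leaving errors behind.

2. Take the user's baseline mean errors, bA and bO, and variances, vA and vO. The null model is A ~ Normal(bA, vA) for contractions and O ~ Normal(d + bO, vO) for flashes, with densities fA and fO.

3. For false reporting, fit (1 − p)fA + p·fO to contraction readings and (1 − p)fO + p·fA to flash readings, with a common p.

4. For causal inference, approximate likelihoods from about 100,000 simulated pairs of A and O. Calculate D = O − A − μ, V = vA + vO + s², and q = cL/[cL + (1 − c)/T]. Here L is the Normal(0, V) density at D, and c is a free causal prior. Use s = 10 ms and T = 250 ms. Hold the expected delay μ at zero unless several delays were tested.

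5. Form the integrated estimates A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q, and otherwise the raw signals. Model averaging weights integrated and raw values by q and 1 − q.

6. Maximize each user's likelihoods and compare AIC, regarding differences under about 2.5 as ties. Causal-inference variants can be hard to separate, so simulate your own delays and trial counts and check that the generating models and parameters are recovered.

7. Report p, the number of users each model fits best, and group results with and without those favoring false reports. Specify this exclusion in advance.

Evidence on typical error rates is thin, so estimate them in your own users. A winning false-report fit does not rule out binding.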